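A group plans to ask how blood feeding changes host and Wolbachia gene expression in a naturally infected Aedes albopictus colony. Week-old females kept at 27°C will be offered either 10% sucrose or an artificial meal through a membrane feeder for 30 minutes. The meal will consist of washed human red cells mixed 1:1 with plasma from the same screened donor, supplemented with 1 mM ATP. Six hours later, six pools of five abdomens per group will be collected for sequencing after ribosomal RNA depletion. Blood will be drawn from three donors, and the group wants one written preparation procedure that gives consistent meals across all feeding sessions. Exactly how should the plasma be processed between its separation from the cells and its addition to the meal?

The familiar recipe is to heat the plasma at 56°C for 30 minutes, clarify it and freeze it. What would heating accomplish here? It inactivates complement, which matters when a meal contains mismatched cells or a complement-sensitive organism. These cells and plasma come from the same donor, and nothing is being added that needs protection.

Could active complement damage the mosquitoes or Wolbachia? This species routinely drinks native human blood, and Wolbachia lives inside its cells. Any response to complement belongs to the blood-feeding response that the group wants to measure.

Would heating at least improve safety or consistency? It does not reliably sterilize plasma, and the donors are screened. It might reduce donor differences in complement, but it also precipitates fibrinogen and alters other heat-sensitive proteins.

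Can I assume that the abdomen responds identically to heated and native plasma? Nothing stated establishes that. At six hours the midgut is still full and responding to its contents, so heating could change immune or digestive transcripts. The replicates might agree beautifully, and the sucrose comparison would never reveal the distortion. Omitting the heat removes that assumption at no cost.

What else could make sessions differ? Residual platelets, repeated thawing and donor variation are the main candidates, and uniform handling with balanced donors addresses them. Pooling plasma would break the same-donor pairing. Plasma enzymes degrade ATP, so I would add that last.

I would therefore specify unheated plasma, collected in the same citrate anticoagulant at the same ratio every time. Within an hour of collection, respin the separated plasma at 2,500 × g for 15 minutes at room temperature. Transfer it without disturbing the pellet, and freeze single-use aliquots at −80°C, keeping donors separate. For each session, thaw one aliquot at 37°C just until liquid, invert gently, and mix 1:1 with that donor's washed cells, stored for a consistent time. Add ATP to 1 mM immediately before feeding at 37°C, and discard leftovers.

I expect consistent meals and am fairly confident in this choice, although heating might have made little difference. As a precaution, I would assign two of the six blood-fed pools to each donor.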